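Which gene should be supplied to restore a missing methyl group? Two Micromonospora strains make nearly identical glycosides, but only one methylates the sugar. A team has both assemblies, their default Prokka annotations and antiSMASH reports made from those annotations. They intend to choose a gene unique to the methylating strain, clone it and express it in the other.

The choice depends on a difference between gene lists, so consider how each list forms.

1. Let P be the coding sequences Prodigal finds, and R those overlapping a predicted RNA on either strand. Default Prokka passes on P − R, even when the RNA is a doubtful tRNA.
2. antiSMASH performs gene finding only on unannotated records, so it also works from P − R.
3. An unlisted methyltransferase may therefore be truly missing or merely belong to R. In the second case, the team would clone a gene the recipient already has.
4. Avoiding that subtraction requires starting from DNA alone. For each strain, run:

   `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir strainA strainA.fasta`

5. Recompute the difference using protein similarity and gene order. Accept a candidate as missing only after tblastn and inspection of its expected site reveal no intact copy in the recipient.

R may contain no cluster genes, and how often it does is not established. Rerunning Prokka with `--cdsrnaolap` will show. If the candidate reappears, investigate its expression and activity, since a reading frame proves neither.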